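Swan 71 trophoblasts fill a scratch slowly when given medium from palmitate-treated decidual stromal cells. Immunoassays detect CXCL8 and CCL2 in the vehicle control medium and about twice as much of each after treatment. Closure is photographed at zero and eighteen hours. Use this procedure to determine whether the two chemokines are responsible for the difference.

1. Aim to neutralize only the excess. Migration appears to require baseline chemokine, so saturation can mask a rescue.
2. Test each antibody and both together on scratches, at zero and twofold steps from 0.125 to 2 µg/mL, because the useful range may be narrow.
3. Treat both media, including matched isotypes, to detect overshoot.
4. Keep the lowest dose that restores closure to about the vehicle-plus-isotype level without slowing vehicle wells.
5. Check that graded recombinant chemokines reproduce the delay in vehicle medium, since support for this model is limited.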